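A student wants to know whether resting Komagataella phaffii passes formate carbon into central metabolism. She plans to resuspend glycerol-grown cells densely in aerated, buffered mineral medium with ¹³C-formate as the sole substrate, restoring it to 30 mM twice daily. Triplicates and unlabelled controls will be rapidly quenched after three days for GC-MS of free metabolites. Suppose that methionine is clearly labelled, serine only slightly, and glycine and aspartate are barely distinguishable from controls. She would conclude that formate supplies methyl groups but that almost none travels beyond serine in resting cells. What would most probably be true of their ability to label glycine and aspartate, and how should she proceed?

Labelled methionine would show that formate enters the cells and reaches the folate pool. From there, methylene tetrahydrofolate can label serine directly, while labelling glycine requires a route such as the glycine cleavage system running backwards. Aspartate can receive label through serine, pyruvate and oxaloacetate. It also has an easier route, since formate dehydrogenase releases labelled CO₂ that pyruvate carboxylase can fix. Nearly unlabelled aspartate is therefore a little surprising in a dense suspension oxidising formate.

Substrate exhaustion is an unlikely explanation given the repeated feeding, and rapid quenching and unlabelled controls address handling and natural abundance. The single late sample matters more. Formate supports essentially no growth, so by three days the cells have long been drawing on storage carbohydrate and degrading their own protein. Both release unlabelled carbon into the free amino acid pools, while biosynthesis slows. Enrichment at that point reflects the recent balance of these flows, and label acquired earlier may have been washed out. Methionine could remain conspicuous because its pool is small and its methyl group is continually replaced without any need for a new carbon skeleton.

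The cells can therefore probably label both glycine and aspartate, with the day three sample understating that ability. Confidence is higher for aspartate, since glycine synthesis also depends on sufficient CO₂ and reducing power.

She should replace the endpoint with a time course, sampling at roughly 0, 2, 8, 24 and 72 hours and recording pool sizes alongside enrichment. A parallel suspension with unlabelled formate and labelled bicarbonate would help show how much aspartate labelling could arise from CO₂ refixation. The conclusion that little carbon passes beyond serine should wait until the early samples also prove negative.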